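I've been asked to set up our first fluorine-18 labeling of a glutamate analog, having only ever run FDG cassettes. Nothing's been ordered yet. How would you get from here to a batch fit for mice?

If the analog is still open, I'd choose FSPG, which images cystine/glutamate transport and has published cassette methods close to FDG practice.

- Ask your module vendor for a sequence, then order cassettes, protected precursor, cold standard and isomer references. For an analog without an established precursor, favor tert-butyl esters, ideally with N-trityl, since N-Boc methyl esters can lose their configuration even with mild elution.
- Establish analytical HPLC first, including stereochemical purity of both precursor and product. FSPG absorbs UV poorly, so plan on derivatization.
- Follow one published method exactly, through labeling, acid deprotection and cation exchange cleanup. Extra base or heat risks epimerization.
- Do a cold run, a low-activity run, then three full batches.
- Confirm identity, radiochemical purity of at least 95%, near-neutral pH, isotonicity, and acceptable residual solvents and Kryptofix, then sterile filter.

Aim for 3 to 10 MBq in 100 µL per mouse, and start animal and radiation approvals now, since they often take longest.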